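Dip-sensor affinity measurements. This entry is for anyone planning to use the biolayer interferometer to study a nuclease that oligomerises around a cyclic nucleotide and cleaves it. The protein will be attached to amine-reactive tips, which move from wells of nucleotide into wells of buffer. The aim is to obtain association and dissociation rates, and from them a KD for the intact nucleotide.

The natural first move is to load the tips heavily, since small ligands give little signal. In surface plasmon resonance of CalpL, however, dense amine coupling makes cyclic tetra-adenylate binding look about 50-fold weaker. Adjacent molecules assemble and cut the ligand, and product release is fitted as dissociation. The effect is untested on dip sensors, but we vary loading by default for enzymes that assemble to cleave.

1. Load separate activated tips with a twofold protein series, starting with 1000 down to 31.25 nM, then block with ethanolamine. This step matters most, because dilution separates neighbours.
2. Obtain a non-cleavable analogue and confirm its resistance by HPLC, so that you can observe binding without turnover.
3. Measure both ligands at every loading, subtracting reference tips and buffer blanks to remove background and drift.
4. Fit 1:1 and plot KD against loading. Cleavage between neighbours should move only the native KD, whereas movement in both calls for investigating mass transport or avidity.
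5. Reduce loading until the native KD is steady, accepting the smaller signal. Record that plateau and the analogue's KD together.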